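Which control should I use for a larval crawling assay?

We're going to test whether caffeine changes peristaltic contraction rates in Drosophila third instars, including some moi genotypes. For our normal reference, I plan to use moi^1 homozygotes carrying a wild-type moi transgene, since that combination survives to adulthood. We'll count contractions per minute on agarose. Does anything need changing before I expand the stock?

Change the rescue construct, because those larvae will make fewer contractions even without caffeine. The moi transcript also encodes dTgs1, a functionally independent protein, and moi^1 homozygotes have about half the heterozygous amount in their larval brains. Adding moi restores survival but leaves dTgs1 low, which impairs movement.

Use the full moi-dTgs1 genomic fragment under the tubulin promoter, with both reading frames intact. It brings dTgs1 back and improves crawling. Expand that stock as your reference, and count contractions blind to genotype.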